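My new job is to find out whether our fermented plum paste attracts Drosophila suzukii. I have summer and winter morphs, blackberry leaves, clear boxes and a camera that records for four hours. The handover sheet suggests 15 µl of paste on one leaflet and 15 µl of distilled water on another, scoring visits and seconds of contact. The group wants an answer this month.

Beating water would tell me little about plum. Flies also visit and sit on plain agar much more than water, sometimes about as much as on food, so I need a blank that is a persistent droplet too.

I'll melt agar in water with nothing added and try 1%, 1.5% and 2% without flies. None is validated, so I'll pick whichever stays raised and paste-sized for four hours. I'll pipette 15 µl warm, taking care not to scald the leaf.

The essential boxes are paste versus agar and agar versus water, with the latter showing how strongly my flies respond to the blank. Each morph gets its own set, with opposite leaflets, random sides and separate drinking water.

I'll log drying times and keep scoring those positions, since flies feed on residue. Each pairing gets its own paired test of visits and a separate contact-time model, repeated for the period before drying. I'll report paste-to-agar ratios with confidence intervals, counting boxes as replicates.

If agar beats water but paste doesn't beat agar, I'll write that attraction to the ingredients wasn't demonstrated. That wouldn't prove the two equivalent.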